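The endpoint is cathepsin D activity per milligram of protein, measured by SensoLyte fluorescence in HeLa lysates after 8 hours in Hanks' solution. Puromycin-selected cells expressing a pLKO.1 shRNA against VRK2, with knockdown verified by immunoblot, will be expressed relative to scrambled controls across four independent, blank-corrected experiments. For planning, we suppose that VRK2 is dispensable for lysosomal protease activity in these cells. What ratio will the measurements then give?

The assay measures cleavage of a quenched peptide in acidic buffer, so activity per milligram mainly reflects how much active cathepsin D the lysate contains. Both cell populations share the vector, puromycin selection and starvation, and those effects should cancel in the ratio. The hairpin could silence unintended genes, but to move this endpoint it would have to appreciably alter the production or maturation of an abundant, long-lived enzyme. Most off-target repression is modest, and nothing here points to such a hit, so it gives us no reason to predict a shift. If VRK2 is dispensable, we expect a knockdown-to-scrambled ratio of about 1.0, with the four experiments scattering around that value.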